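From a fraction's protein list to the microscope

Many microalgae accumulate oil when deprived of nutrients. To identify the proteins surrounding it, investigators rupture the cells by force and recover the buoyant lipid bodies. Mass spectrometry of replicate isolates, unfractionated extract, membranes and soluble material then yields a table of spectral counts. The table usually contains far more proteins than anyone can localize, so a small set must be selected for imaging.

The most useful guide in a crude isolate is how much of each protein it contains. Demanding enrichment can exclude real coat components while admitting many doubtful trace proteins. Even the principal coat protein may be no more concentrated here than in any control. Do not calibrate on its ratio or discard material because of it. An isolate is usable when that protein is plentiful and staining reveals unbroken droplets.

Begin with identifications supported by two or more peptides and seen in every isolate. Express each count per unit length as a share of all such values in its sample, then take the replicate mean. Compare this with each control in turn, recording nondetections.

Any one of five properties earns consideration: top-decile abundance, greater than tenfold enrichment over some control, exclusive detection, greater than fivefold induction, or homology suggesting lipid function. Abundance then sets priority, once plain contaminants are removed. Consistent enrichment settles close calls, although a few abundant, unenriched proteins deserve testing, especially coat-like ones. Induction and hydrophobic anchors justify no reordering.

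These guidelines derive from narrow experience, and cleaner isolates may reward greater reliance on enrichment. Counterstain neutral lipid to test each fusion, remembering that a foreign host may lack necessary binding partners.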